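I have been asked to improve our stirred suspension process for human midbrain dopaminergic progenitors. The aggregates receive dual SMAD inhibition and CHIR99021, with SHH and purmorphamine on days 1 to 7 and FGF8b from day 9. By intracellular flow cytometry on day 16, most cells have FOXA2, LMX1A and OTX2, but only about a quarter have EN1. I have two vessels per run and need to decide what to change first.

My first thought is more FGF8b, but that alone may not induce much EN1. I should look at the day 7 feed instead. FOXA2, LMX1A and OTX2 spread before midbrain identity is complete, so they cannot tell me that Hedgehog stimulation has finished its work. Longer purmorphamine can raise EN1 markedly while those three gates barely move.

I will therefore split one starting culture between the vessels. One will lose purmorphamine on day 7, and the other will keep it at 2 µM through day 16. SHH, CHIR, FGF8b, stirring and harvest day will match, and I will repeat this in at least three differentiations.

My score will be EN1/LMX1A double-positive cells divided by all intact single cells, since extra transcript need not mean extra positive cells. I will take the schedule that consistently scores higher while preserving FOXA2 and OTX2. Anterior hindbrain also expresses EN1, so I need OTX2 co-expression and low GBX2 and KROX20. Later, TH-positive neurons should retain EN1 and FOXA2.

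The evidence for extension is limited, so these paired runs must show whether it helps our aggregates.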